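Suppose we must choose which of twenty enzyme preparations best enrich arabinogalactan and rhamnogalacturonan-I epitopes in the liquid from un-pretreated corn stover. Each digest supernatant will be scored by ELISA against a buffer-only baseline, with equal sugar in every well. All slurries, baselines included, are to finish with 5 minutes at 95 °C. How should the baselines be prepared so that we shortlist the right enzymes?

The telling detail is that the baseline is raw stover heated in plain buffer, a treatment that substantially lowers both soluble signals.

For either antibody, let B be the unheated baseline and D the unheated digest signal. The score we want is D − B. Heating multiplies these by factors b and d, so we observe dD − bB. The error is therefore (1 − b)B − (1 − d)D.

We know b is well below 1. If d is 1, even a useless enzyme appears to enrich the epitope. Possibly d is below 1 too, but matched handling does not guarantee that the terms cancel.

It follows that B must come from unheated slurry, clarified cold and stored as frozen liquid. To obtain d, split duplicate digests, heat one half, chill the other, and divide the heated signal by the unheated one. Where d falls short of 1, five minutes on ice with cold clarification and freezing might serve, provided enzyme added to clarified baseline just before coating shifts neither signal.

We will prepare unheated baselines and settle the digest handling before shortlisting anything.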